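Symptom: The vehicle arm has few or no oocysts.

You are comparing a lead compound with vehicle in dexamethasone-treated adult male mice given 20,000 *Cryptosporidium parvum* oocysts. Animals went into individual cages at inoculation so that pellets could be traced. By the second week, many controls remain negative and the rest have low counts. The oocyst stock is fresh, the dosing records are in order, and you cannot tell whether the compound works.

**Likely cause:** Living alone can weaken this infection. Roughly four in ten isolated mice may never shed detectably, whereas nearly all mice in fours do, often at many times the level. The mechanism is unknown and the size is poorly established.

**Check:** Retest some samples, including negatives, by quantitative PCR to exclude a counting fault. Then pilot untreated mice alone and in fours, using one shipment and inoculum.

**Fix:** Treat the present run as inconclusive, since the compound had little to reduce. Repeat it with compatible groups of four kept together throughout. To trace pellets, mark tails and put each mouse in a clean beaker for about ten minutes.

Assign treatment randomly by cage. Scale the usual animal number by 1 + 3ρ, trying several within-cage correlations for ρ. Compare cage averages of each mouse's log(mean + 1), with nonshedders included, once control shedding is confirmed.

**If animals must stay apart:** Budget for 55–60% shedding, and make sure power holds at 40% with much lower counts.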